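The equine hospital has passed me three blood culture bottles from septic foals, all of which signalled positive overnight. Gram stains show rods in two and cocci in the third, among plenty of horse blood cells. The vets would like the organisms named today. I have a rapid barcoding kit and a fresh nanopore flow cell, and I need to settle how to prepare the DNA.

I will extract the broth directly with an inhibitor-removal kit, leaving the horse cells in. After incubation, bacteria should supply most of the DNA, so stripping out host material would yield only around 1.6 times the useful sequence while risking pore-killing impurities. Wherever A260/230 reads under 2.2, I will clean with 1.8× AMPure XP beads and recheck before pooling. Mapping to the horse genome will remove host reads afterwards. These expectations come from human cultures, so I will check the host fraction and pore survival on this first run.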